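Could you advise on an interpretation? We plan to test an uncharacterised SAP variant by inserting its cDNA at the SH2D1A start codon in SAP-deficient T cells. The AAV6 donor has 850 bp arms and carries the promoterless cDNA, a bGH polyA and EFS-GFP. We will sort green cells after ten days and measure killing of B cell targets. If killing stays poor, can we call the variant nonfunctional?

Your sort relies on a sign that something has arrived, while your conclusion assumes it is working. Such signs flatter a sample whenever a later step can fail independently. Zinc-finger protein preparations, for instance, can glow and give the right band on a blot, yet yield no DNA-binding motif.

Here GFP has its own promoter, so it can shine while the cDNA sits idle. You would overestimate how many cells make the variant, and might condemn a harmless substitution.

At SH2D1A, this layout can give essentially no SAP despite the polyA. The evidence is limited, but the internal promoter may suppress the native one. Rebuild the donor as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. With wild-type cDNA, that arrangement gives normal SAP levels and a faithful reporter. Run wild type alongside your variant, stain both for SAP, and interpret poor killing only if the wild-type donor restores both protein and function.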